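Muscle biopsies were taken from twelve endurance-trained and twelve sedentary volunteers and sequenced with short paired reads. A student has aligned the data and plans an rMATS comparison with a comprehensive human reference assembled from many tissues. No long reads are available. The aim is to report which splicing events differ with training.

**1. The usual approach accepts every call below a stringent P cutoff, which leaves the existence of its paths untested. Why does that matter here?**

rMATS derives candidate events from the reference, which lists many isoforms absent from muscle. Adding such isoforms can make the significant list much longer without a single new read. Some additions are real, while others describe structures the biopsies do not contain. The likely, though untested, cause is that an absent isoform collects changing reads from expressed isoforms sharing its exons or junctions. Some false events consequently pass even stringent cutoffs.

**2. How should the student decide which calls to believe?**

First, the student runs rMATS twice on identical alignments, once with the full reference and once with isoforms supported in either group. The pruning should be mild, since removing real isoforms costs real events. Next, the student matches calls by coordinates, permitting swapped path labels, and flags those exclusive to the full reference.

The decisive step is to verify the two paths separately. Each should fit a whole transcript known from independent muscle evidence. Where that is lacking, every defining junction must have split reads. For a cassette exon, this means the upstream inclusion, downstream inclusion and skipping junctions, each counted alone, because a healthy inclusion total can conceal a zero. Pooling trained and sedentary samples protects isoforms made by only one group. A flagged call with two supported paths is retained.

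**3. What should be reported, and how certain is it?**

For each annotation, the student reports unsupported significant calls divided by all significant calls, recalculated over a range of minimum read counts. The broad reference will probably give the larger fraction, but the evidence comes from synthetic genes, so the size must be measured in these biopsies. The checks are not a validated filter, and central findings need RT-PCR.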